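Is the product of a standard step always the one on the scheme? Crystallographers use a kinase to phosphorylate a peptide tethered to the protein 14-3-3. The tether sometimes occupies the binding groove instead, probably because it too gets phosphorylated, and a blurry map can hide the substitution.

Protein chemists have a comparable difficulty with azide dyes, which they expect to wait for a click partner. A concentrated azidocoumarin can instead bond to an especially reactive cysteine, adding a new species to the sample. In each case, conditions chosen for one purpose reach a further susceptible group.

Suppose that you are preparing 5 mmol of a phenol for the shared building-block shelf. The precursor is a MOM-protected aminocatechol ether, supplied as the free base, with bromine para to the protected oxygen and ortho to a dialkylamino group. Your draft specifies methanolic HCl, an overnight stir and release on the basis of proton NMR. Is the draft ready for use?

The acid corresponds to the kinase or azide, and the strongly activated ring to the tether or cysteine. NMR is your blurry map, because changing the halogen preserves the aromatic splitting. You could shelve a mixture as pure.

HCl can both debrominate this ring and convert it to the aryl chloride, probably through acid-promoted reversal of bromination. The evidence is limited to one substrate, so try a small portion first, but revise the draft to use the acid that matches the ring halogen.

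1. Dissolve the 5 mmol in 50 mL of dry methanol and cool to −60 °C, excluding chloride sources and electron-rich scavengers.
2. Slowly add 1.5 mL of acetyl bromide, which generates HBr exothermically.
3. Stir cold for 30 minutes, then at room temperature for about 12 hours, and confirm conversion.
4. Evaporate to the hydrobromide without aqueous workup.
5. Check by LC-MS for debrominated arene and chloride, 78 and 44 units below the ⁷⁹Br ion.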